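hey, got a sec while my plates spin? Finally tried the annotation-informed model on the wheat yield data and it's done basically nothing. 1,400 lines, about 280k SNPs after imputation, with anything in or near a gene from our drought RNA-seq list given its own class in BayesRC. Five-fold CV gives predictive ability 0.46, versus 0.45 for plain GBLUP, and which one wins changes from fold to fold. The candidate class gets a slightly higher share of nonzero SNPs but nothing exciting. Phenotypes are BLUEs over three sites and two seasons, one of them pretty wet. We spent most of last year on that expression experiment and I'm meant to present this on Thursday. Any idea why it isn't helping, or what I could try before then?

Most likely nothing's wrong: 0.46 versus 0.45 is a tie, and that's common for wheat yield. The trait is highly polygenic and LD is long, so GBLUP already captures what your candidate SNPs tag. Drought-responsive genes also needn't be the ones causing yield differences, and averaging in a wet season may dilute any drought signal.

Before Thursday, I'd try these in order:

1. Recompute BLUEs for dry and wet environments separately, defined by rainfall or soil moisture, and rerun both models on identical folds. An advantage only under drought is your most plausible positive result.
2. Fit GBLUP with two kernels, candidate and background. It's quick, so use it for the first step too if BayesRC is slow.
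3. Compare that fit against 50 to 100 random gene sets matched for SNP number and allele frequency, to see whether your list beats arbitrary genes.

If there's time, hold out whole families, since close relatives can mask an annotation benefit. Avoid tweaking windows and cutoffs until something wins.

For the talk, show the paired fold differences and say that the list doesn't improve prediction of average yield, with the drought split labelled exploratory. That doesn't make the expression work wasted, and a slide of candidates under known yield QTL would show its value for choosing genes to follow up.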